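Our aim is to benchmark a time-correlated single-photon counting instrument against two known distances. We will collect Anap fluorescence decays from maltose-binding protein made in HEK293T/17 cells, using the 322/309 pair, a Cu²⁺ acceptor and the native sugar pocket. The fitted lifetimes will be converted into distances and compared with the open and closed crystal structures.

First, we will verify that saturating maltose lowers FRET, lengthening the distance by roughly 4 Å. We will calculate E = 1 − τ(with site)/τ(without site), using amplitude-weighted lifetimes with copper present in both samples.

Sugar-free buffer does not guarantee an open reference. In intensity measurements, this protein can appear closed and unresponsive even after exhaustive washing and ion exchange, and recording lifetimes would not open it.

If it shifts as predicted, we will keep it. If it stays closed, we will use W340A, confirm the shift, and record open decays without maltose and closed decays at 10 mM.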